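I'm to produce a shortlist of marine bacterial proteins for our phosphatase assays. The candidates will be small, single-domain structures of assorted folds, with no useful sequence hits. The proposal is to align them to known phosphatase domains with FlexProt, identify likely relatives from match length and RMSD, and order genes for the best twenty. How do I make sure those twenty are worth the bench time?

The gene order depends on the homology calls, so that's where I need to be careful. If I sort on FlexProt's bent RMSD, unrelated domains get a large discount along with the remote relatives. Even with a cap of four bends, that number sorts the two groups worse than a rigid RMSD, and I could spend weeks purifying the wrong proteins.

I'll keep just the list of N paired residues from each run. With the fragment movements thrown out, I'll superpose the original Cα positions in a single Kabsch fit and use its RMSD in RMSD − mN.

To fix m and the pass mark, I need labeled homologs and random decoys. I want the fewest decoys admitted while at least nine in ten homologs get through, followed by a check on unseen superfamilies with realistic decoys.

Common ancestry doesn't guarantee activity, so I'll also inspect the catalytic positions. I'll order up to twenty passing candidates with plausible active sites, starting from the lowest score.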